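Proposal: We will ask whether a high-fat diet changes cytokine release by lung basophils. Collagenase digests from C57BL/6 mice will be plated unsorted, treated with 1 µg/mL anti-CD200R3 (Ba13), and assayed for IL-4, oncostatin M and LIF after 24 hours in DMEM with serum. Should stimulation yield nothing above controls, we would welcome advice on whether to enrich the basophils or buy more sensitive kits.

Review: The design rests on one observation made a full day after the stimulus. Responses that build and recede within such a span look as though they never occurred. Toxicologists see this when blood markers of heart damage peak in apparently healthy mice and normalise before illness, probably because leakage subsides and the markers are cleared.

Your vulnerable marker is LIF, which in stimulated lung digests can be raised at three hours and back at control levels by 24. You could wrongly report that neither diet permits its release. Earlier sampling alone may not rescue you, however. At your dose, Ba13 can leave all three cytokines unchanged at either time, despite basophil Cd200r3 expression. The cause is unknown, and not every laboratory agrees, so please verify it.

Before spending on enrichment or kits, add anti-FcεRIα (MAR-1) at 1 µg/mL to a million unprimed cells per well, alongside Ba13. Give each diet its own unstimulated and isotype wells. Collect at three hours, when background is lower, with separate 24-hour wells to check persistence. If only MAR-1 lifts IL-4 above isotype, adopt it for the diet comparison.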